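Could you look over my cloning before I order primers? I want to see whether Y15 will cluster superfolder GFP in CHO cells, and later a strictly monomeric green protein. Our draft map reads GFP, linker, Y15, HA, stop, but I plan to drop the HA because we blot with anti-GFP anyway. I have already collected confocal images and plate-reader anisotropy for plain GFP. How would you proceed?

Dropping an unused epitope is routine, but here it leaves Y15 at the very end of the chain, which can cripple assembly. Keep HA, or move Y15 to the N-terminus. Other tails may not substitute. The supporting data are sparse, so test both options against your trimmed design at the same expression level.

Look for anisotropy around half that of plain GFP. When you switch to the strict monomer, keep measuring anisotropy even if the puncta vanish. They probably rely on superfolder GFP's weak dimerization, and smaller clusters can form without it.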